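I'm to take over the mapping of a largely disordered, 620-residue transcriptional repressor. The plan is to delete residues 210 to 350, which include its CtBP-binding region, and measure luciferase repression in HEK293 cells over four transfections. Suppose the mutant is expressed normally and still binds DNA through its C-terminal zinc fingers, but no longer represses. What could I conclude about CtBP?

I'd be inferring what a part does from a change that also affects its surroundings. A big excision gives the remaining pieces new neighbours, and can disable one that is still intact, possibly by altering its conformation.

If repression really resides just after residue 350, I could get exactly this result and wrongly credit both the missing region and CtBP. Good expression and working zinc fingers wouldn't exclude that, and all four transfections would agree. So I could say only that the mutant is inactive.

To say more, I need deletions of 10 to 25 residues covering 210 to 350 and both flanks without gaps, plus tagged truncations from each end. If a small internal deletion abolishes repression, the region gains support. If only a flanking one does, and a fragment containing that flank represses without the region, the activity belongs to the flank. I'll refill any critical gap with scrambled sequence of equal length, since restored repression would mean it's probably a spacer. Only then will I compare the map with CtBP's binding site, and test several small mutations that break that binding.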